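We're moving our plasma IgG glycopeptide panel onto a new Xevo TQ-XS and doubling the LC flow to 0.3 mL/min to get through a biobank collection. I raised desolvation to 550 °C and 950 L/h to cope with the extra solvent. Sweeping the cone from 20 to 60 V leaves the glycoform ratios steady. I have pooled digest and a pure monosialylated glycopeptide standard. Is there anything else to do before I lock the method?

Yes, test the drying conditions, since sialic acid lost during spraying can go unnoticed in a cone sweep. Inject your standard and calculate F = D/(D + P), where P is its intact area and D is the coeluting area lacking sialic acid. Run a factorial in desolvation temperature, gas flow and capillary voltage, reaching down to about 350 °C and 400 L/h, with replicated center points. Lock the settings that minimize F while preserving adequate signal. Settings may not transfer between models, and your faster flow may need extra gas, so remeasure F with each increase.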